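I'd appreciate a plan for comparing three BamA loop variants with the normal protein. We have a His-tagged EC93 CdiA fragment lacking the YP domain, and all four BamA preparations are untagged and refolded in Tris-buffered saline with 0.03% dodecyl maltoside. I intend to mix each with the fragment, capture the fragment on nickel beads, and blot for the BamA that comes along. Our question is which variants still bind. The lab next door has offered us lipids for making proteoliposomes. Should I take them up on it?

You can keep your detergent pull-down. The lipid becomes important when the readout is CdiA self-cleavage in BamA proteoliposomes, because that reaction can be undetectable in E. coli polar extract yet efficient in DMPC, a 14:0 phosphatidylcholine. You are asking only about binding, which a pull-down in detergent measures without any bilayer.

Here is how I would run it.

1. Check that each BamA preparation is folded by comparing boiled and unboiled samples on a cold, semi-native gel. A poorly folded variant could lose binding for reasons unrelated to its loop.
2. Clear the proteins by centrifugation, and bring all four BamA preparations to the same concentration.
3. Mix each with the same amount of CdiA fragment in your detergent buffer. Give all tubes the same incubation time and temperature, and save a sample of each input.
4. Set up a partner tube for each BamA with no fragment, to show how much sticks to the beads alone. If you have the receptor-binding mutant W1519A, include it with normal BamA as a specificity control.
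5. Add equal amounts of equilibrated nickel beads and mix gently.
6. Wash all tubes identically with buffer containing a little imidazole. Keep the dodecyl maltoside in every wash so that BamA stays soluble.
7. Elute with concentrated imidazole in the same buffer. Blot the inputs and eluates for both proteins, keeping the signals within the linear range.
8. Subtract the beads-only BamA signal, divide by the amount of fragment captured, and express each variant relative to normal BamA. Repeat with independent preparations.

A folded variant that repeatedly comes down at the beads-only level has lost detectable binding under these conditions, while one that comes down well above it still binds. That answers your question, so decline the lipids and go ahead in detergent.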